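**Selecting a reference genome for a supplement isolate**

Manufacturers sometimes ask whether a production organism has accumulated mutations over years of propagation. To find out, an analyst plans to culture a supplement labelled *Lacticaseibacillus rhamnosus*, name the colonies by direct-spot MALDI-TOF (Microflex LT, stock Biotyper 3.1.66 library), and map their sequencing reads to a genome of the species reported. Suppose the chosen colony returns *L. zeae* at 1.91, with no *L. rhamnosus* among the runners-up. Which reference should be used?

The colony is probably *L. rhamnosus*. Under these conditions, some supplement isolates of that species receive *L. zeae* scores of 1.700–1.999 while their true identity fails to appear among the leading matches. Mapping to *L. zeae* would then bury a few real mutations under differences between species.

Before choosing a genome, extract DNA from a subculture and perform a controlled PCR with PrI/RhaII, primers that amplify *L. rhamnosus* but not *L. zeae*. A product is the expected result. Confirm it with another species-specific PCR, and map the reads to an *L. rhamnosus* reference.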